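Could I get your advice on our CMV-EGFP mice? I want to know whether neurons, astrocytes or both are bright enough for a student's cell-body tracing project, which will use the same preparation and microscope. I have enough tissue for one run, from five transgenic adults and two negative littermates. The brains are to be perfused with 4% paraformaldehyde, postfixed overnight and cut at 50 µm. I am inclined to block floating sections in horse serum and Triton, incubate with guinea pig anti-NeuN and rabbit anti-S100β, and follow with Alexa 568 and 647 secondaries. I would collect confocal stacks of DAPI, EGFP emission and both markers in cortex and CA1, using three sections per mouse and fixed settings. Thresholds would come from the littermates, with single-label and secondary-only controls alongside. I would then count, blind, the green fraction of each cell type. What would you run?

Your preparation suits the question, because the student will depend on native EGFP after this same fixation. Anti-GFP amplification would tell you about expression while overstating usable brightness, so I would leave it out. CMV expression may be patchy or weak in adult brain, but five animals and two regions should show that, and it would be a useful answer.

Most sources of false green are already covered. Lipofuscin and fixation autofluorescence will appear in the negative littermates, bleed-through in the single-label controls, and nonspecific secondary binding in the secondary-only sections. S100β can label some oligodendrocyte-lineage cells, but I would expect that to be a modest problem in cortical and CA1 gray matter.

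What the littermates cannot reproduce is real EGFP in the tissue surrounding a cell. If processes throughout the neuropil are green, a soma could exceed your threshold while being no brighter than its surroundings, or could borrow signal from astrocyte processes wrapped around it. You would then get a high green fraction both from crisp, traceable cells and from a uniform glow in which the student could outline nothing. The marker channels make this easy to overlook, since they supply the boundaries for you. I cannot tell how diffuse your line will be, but the risk seems real with a broadly active promoter, particularly in the packed CA1 pyramidal layer.

I would run the staining and imaging exactly as you propose and add one step using the same stacks. Choose about twenty cells of each type per mouse from the marker channels, split between regions, and have the student outline them in EGFP alone, given only a point marking each cell. Compare those outlines with the marker-defined somata, and recommend whichever cell type is both commonly green and reliably outlined across the five mice.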